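Two banana plantlets from one culture line can be missing different stretches of chromosome. If you accept only mutations that appear in every sequenced replicate, you throw those real deletions away, sometimes including the commonest in the line.

Or take single mammary cells grown in gel. Count only wells with visible organoids, and you miss progenitors whose clones are small, as replating the apparently empty wells reveals. In both cases, a sensible criterion demands something that one class of real positives cannot supply.

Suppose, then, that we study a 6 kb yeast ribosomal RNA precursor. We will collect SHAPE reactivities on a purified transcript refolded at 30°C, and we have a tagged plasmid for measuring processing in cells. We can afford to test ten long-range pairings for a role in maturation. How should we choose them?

Again we must shortlist on indirect evidence, and whatever lacks the expected signature risks never being tested. Protection from SHAPE corresponds to replicate agreement or visible growth. The small clone is a helix that forms only during assembly and would probably be open in naked RNA. I would therefore suspect an undercount, though the evidence comes from a different RNA.

SHAPE restraints favour the main refolded structure and can conceal functional pairings, even after suboptimal sampling. We cannot test everything, as one can replate every well, so we need a second source. Fold with and without SHAPE, with no distance limit. A reasonable, untested allocation is four shared helices and three unique to each fold, ranked within each class. Demote none for reactive strands or local rivals, and let compensatory mutations decide.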